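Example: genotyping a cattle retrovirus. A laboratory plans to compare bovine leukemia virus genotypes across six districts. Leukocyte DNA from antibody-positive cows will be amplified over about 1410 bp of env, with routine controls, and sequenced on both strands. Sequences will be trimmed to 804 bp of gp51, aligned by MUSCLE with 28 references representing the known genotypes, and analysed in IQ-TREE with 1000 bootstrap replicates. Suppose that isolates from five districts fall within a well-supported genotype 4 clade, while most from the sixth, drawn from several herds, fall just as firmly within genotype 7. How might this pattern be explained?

Before interpreting the geography, it is worth asking whether trimming from about 1410 to 804 bp could have produced the split. You do lose some informative sites, but gp51 is a standard region for genotyping this virus. Genotypes differ by roughly a few percent, which leaves on the order of twenty differences across your alignment. To change the answer, the discarded sequence would have to contradict those sites, as it might in a recombinant, and that is unlikely to be common in such a conserved virus. Too little information would usually give weak support, whereas your isolates group firmly with known references. Trimming mainly costs you resolution within each genotype.

Contamination or sampling a single unusual herd could also mimic a district difference. Clean routine controls make carryover unlikely, and genotype 7 comes from several herds, so it isn't one farm's peculiarity. Those herds might share a supplier, but that would help explain the pattern.

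The likeliest explanation is that the districts have different histories of introduction and cattle movement. The virus persists for life and travels in infected lymphocytes, spreading between regions mainly with live animals and locally through needles, dehorning, rectal sleeves, milk and biting flies. It also evolves slowly, so genotype 7 would not have recently arisen from local genotype 4. The five districts probably share stock sources or trade links carrying genotype 4, while the sixth received genotype 7 separately and spread it among its herds, with limited mixing since. Any genotype 4 isolates there would fit some exchange or a second introduction.

You can take the genotype assignments as sound. Purchase, import and breeding records would be the best way to test the proposed history, since the tree alone gives neither the date nor the source of introduction and implies no difference in virulence.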